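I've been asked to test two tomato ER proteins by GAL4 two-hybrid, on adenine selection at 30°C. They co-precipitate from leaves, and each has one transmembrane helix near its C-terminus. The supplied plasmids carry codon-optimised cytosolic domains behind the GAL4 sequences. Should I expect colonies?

The evidence for association comes from whole molecules, but I'd be testing portions. A portion can bind poorly when the rest normally grips or steers its partner. I remember that Bcl-xL, shorn of its membrane anchor, stays folded yet can stop inhibiting a calcium channel, possibly through lost positioning. My constructs lack their anchors too, so I may get nothing and wrongly doubt the leaf result.

Not every pair needs its anchors, but intact tail-anchored proteins can interact selectively in this assay where deletions fail. I'll make full-length, N-terminal fusions my main test, in both orientations, and run the supplied plasmids beside them. I'll include empty vectors and an unrelated anchored ER protein, add histidine selection, and confirm that the deletions are expressed before interpreting any difference.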